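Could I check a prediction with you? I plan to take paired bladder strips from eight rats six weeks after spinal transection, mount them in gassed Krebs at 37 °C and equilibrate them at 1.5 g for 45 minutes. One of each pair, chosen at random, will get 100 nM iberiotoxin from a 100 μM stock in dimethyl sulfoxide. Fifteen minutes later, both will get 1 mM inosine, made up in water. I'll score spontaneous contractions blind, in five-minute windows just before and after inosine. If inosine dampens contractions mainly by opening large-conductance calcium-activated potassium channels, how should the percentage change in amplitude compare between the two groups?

A strip arrives in the bath having been cut, cooled and handled. Over 45 minutes in warm, gassed Krebs, it restores its ion gradients, relaxes under load and typically resumes the spontaneous contractions prominent after spinal injury. These are largely generated within the bladder wall and usually persist for hours. Rundown would have to be steep across two adjacent five-minute windows to imitate inosine, which is unlikely about an hour after mounting.

One strip then receives iberiotoxin and, with the thousandfold dilution, 0.1% dimethyl sulfoxide. Its partner receives no solvent, so a solvent effect could in principle be credited to channel blockade. However, detrusor generally tolerates that concentration with little change, and it is present during both scoring windows. To mislead, it would have to substantially alter the response to inosine itself, which is improbable. Matching the vehicle in the partner is tidy, but does not change the prediction.

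During the next fifteen minutes, the blocked strip loses much of a potassium current that repolarizes its action potentials, so its contractions probably grow. If they were still growing quickly at scoring, that rise could hide some inhibition. Most of the effect should have developed by then, and the pre-inosine trace will show whether it has levelled off. The toxin stays in the bath, so when inosine arrives, this strip's channels remain blocked while its partner's are free to open and reduce calcium entry.

If inosine acts mainly through these channels, amplitude should therefore fall clearly in the control strips and by a much smaller percentage, perhaps near zero, in the iberiotoxin strips. Each change should be calculated against that strip's own window just before inosine, with absolute changes alongside because the blocked baseline will probably be higher. A small residual fall would still fit the hypothesis, whereas similar percentage falls would argue against it.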